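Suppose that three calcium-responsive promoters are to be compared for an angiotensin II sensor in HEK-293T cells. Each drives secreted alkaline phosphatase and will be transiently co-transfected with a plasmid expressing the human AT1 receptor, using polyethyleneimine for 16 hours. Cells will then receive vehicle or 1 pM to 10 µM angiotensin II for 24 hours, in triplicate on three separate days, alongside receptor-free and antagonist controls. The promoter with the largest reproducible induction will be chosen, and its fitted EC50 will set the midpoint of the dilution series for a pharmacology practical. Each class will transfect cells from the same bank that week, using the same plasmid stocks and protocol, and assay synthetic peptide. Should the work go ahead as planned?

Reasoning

The plasmids have to reach the cells first, so could uneven transfection pick the wrong promoter? Polyethyleneimine delivery varies, and a well receiving more DNA will secrete more phosphatase. But induction is a ratio to vehicle wells carrying the same construct, so delivery largely cancels. Plasmids mixed together also tend to enter the same cells, and three separate days should expose a lucky transfection.

What happens to the peptide over 24 hours? Peptidases from cells and any serum will degrade some, a little may stick to plastic, and AT1 receptors desensitise and internalise. The fitted EC50 could therefore differ considerably from the binding affinity. Does that matter here? The number only has to tell students which added concentration gives half the response. They will use synthetic peptide with the same bank, plasmids and protocol, so those losses are already built in. Even a threefold drift would move the midpoint by only half a log unit, which a dilution series readily accommodates.

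Could something other than AT1 activation produce the signal? Medium changes or endogenous receptors might raise calcium, and cells or serum can contribute phosphatase activity. Vehicle wells capture that background, while the receptor-free and antagonist controls show whether the increase needs AT1. The reporter itself is stable and accumulates in the medium, so an early burst of transcription is still counted the next day.

Finally, will the data support a fit? The range covers seven orders of magnitude, and angiotensin II generally acts at around nanomolar concentrations, leaving room for both plateaus. A nearly silent promoter could give a huge ratio through a tiny, noisy denominator, but that ratio would jump between days and fail the requirement for reproducibility.

I am confident that this comparison measures what the practical needs, under the conditions in which it will be used. The work should go ahead as planned.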